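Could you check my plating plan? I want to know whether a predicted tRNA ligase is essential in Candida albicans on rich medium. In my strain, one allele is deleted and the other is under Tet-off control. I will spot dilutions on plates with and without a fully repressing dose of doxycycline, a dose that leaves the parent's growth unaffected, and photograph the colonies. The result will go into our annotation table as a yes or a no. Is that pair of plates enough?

Your plan answers your question. Untreated cells can mislead when you measure the size of a gene's contribution, because a lone repressible allele may leave them partly defective from the outset, as with Candida ARF2. That kind of work needs wild type and a native-promoter add-back alongside. You only want a yes or no on growth, and an imperfect starting state would not undo an arrest on shut-off. Spot matched dilutions and incubate the plates together. If the strain grows without doxycycline and stops with it, enter the gene as essential on that medium.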